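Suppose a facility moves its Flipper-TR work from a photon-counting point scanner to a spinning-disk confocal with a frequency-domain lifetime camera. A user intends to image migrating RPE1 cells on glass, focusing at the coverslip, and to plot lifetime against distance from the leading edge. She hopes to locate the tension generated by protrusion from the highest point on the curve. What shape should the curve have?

Fit the curve beyond its outer 2 µm, because the highest point alone cannot identify protrusive tension. To see why, consider what a pixel collects.

With either detector, an optical slice has thickness. If a fraction f of the photons comes from upper membrane, then approximately

τ(x) = τ_bottom(x) + f(x)Δ,

where x is distance inward and Δ is the upper membrane's excess lifetime, about 0.25 ns in HeLa. Where membrane curves upward at the outline, f should rise, whichever way the edge moves. This is the probable origin of the 1–2 µm rim that RPE1 cells show even at retracting edges.

Further in, where f is small and steady, the profile follows τ_bottom. At protruding edges it declines roughly linearly over about 10 µm. Expect, then, a narrow peak on top of a long ramp.

Record at least 10 µm inward from protruding and retracting edges, and fit τ = a + bx for x > 2 µm. Repeat in cells still spread after 30 min in 1 µM latrunculin A. Treat a negative b that distinguishes protrusions and disappears on arrest as the actin-dependent gradient.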